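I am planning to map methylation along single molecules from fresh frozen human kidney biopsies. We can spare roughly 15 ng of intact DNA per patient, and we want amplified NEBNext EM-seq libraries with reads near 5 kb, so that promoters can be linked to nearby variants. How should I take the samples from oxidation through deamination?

The usual denaturation, 20% formamide at 85 °C, sacrifices yield when DNA is long and scarce. A higher-yielding recipe, established with human cell lines, also works on fresh frozen tissue. Elute the oxidized, bead-cleaned DNA in 6.6 µL of elution buffer and add 13.4 µL of formamide, giving about 67%. Hold it at 80 °C for 10 minutes and chill it at once. Then build the 100 µL APOBEC reaction in that tube without a cleanup, since the enzyme works in the remaining 13% formamide. Treat every biopsy this way.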